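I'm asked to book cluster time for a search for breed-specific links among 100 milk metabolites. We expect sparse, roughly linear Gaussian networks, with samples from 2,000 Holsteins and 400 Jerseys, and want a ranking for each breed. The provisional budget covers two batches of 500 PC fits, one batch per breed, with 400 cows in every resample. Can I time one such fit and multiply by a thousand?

That arithmetic assumes that one reduced version of the bigger dataset can serve both as the place where I look for something and as the background against which I look. Those uses have different needs. Leaving data out makes relationships harder to detect, which is tolerable in the background but costly where I want discoveries.

For Jersey-only links, the Holsteins are background, and using 400 tends to lower the frequency I subtract without weakening the Jersey evidence. For Holstein-only links, I'd be searching with a fifth of my cows. Fewer weak shared links would pose as breed-specific, but in this kind of network the loss of true ones usually counts for more. I'd be booking just enough time to produce an inferior Holstein list.

I should budget for 1,500 fits in three batches: 500 Jersey bootstraps of 400, 500 Holstein bootstraps of 2,000, and 500 Holstein subsamples of 400 taken without replacement. I'll time each kind separately, because the larger fits may run longer. The Holstein list will use full-size Holstein frequency minus Jersey frequency, and the Jersey list will use Jersey frequency minus subsampled Holstein frequency.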